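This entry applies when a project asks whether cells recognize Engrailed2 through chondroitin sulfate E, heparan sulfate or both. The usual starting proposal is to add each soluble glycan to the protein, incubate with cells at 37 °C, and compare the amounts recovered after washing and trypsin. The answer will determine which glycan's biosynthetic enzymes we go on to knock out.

1. **Do not rank the glycans at a single concentration.** On CHO cells at 37 °C, low doses of long-chain heparin raise one cationic protein's recovery by as much as fivefold, and high doses block it. Chondroitin sulfate E also moves that protein's uptake up or down according to dose. Failure to block therefore excludes neither glycan.

2. **Titrate heparin in the project's medium at 37 °C.** Include zero and about 25, 8, 3 and 1 proteins per chain. Divide the protein's µM concentration by the ratio and multiply by the chain mass in kDa to get µg/mL. For 7 µM protein and 12 kDa heparin, 0 to 100 µg/mL is workable. Add more if nothing inhibits. The ratios only space the doses, as low-dose heparin strongly inhibits another cationic peptide.

3. **Titrate chondroitin sulfate E separately.** The same spacing is worth trying with its own chain mass, but its turning point may differ.

4. **Take competition controls from the inhibiting part of each curve.** Go above any doses that boost. Remember that a soluble glycan can inhibit without being what the cell uses.

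5. **Find out where any extra protein sits.** Use labelled protein, quench surface fluorescence and take confocal sections, because trypsin may leave some external aggregates behind.

6. **Remove heparan sulfate with no competitor present.** Compare untreated cells against cells given heparinases I–III (0.1 U/mL, 1 h, 37 °C). This tests what the cell itself supplies.

7. **Probe chondroitin sulfate on its own.** Glycosaminoglycan-deficient cells can lack both glycans, so try chondroitinase ABC in parallel. It digests several chondroitin types, so an effect implicates the family without singling out type E.

8. **Choose targets from steps 6 and 7.** Start knockouts in each pathway whose removal from the surface lowers uptake.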